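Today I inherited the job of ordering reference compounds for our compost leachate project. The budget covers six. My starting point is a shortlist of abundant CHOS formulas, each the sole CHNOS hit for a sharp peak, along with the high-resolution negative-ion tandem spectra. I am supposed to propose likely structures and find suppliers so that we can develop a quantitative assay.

Before buying structures, I should test the formulas. Sharp peaks can harbour unresolved P-, Cl- or F-bearing ions, and accepting only compatible fragments would hide them from me.

I will recalibrate, take every measured precursor-to-product difference in each window, and look it up within an initial ±0.2 mDa among negative-ion losses that include those elements. Contradictions that recur more often than decoy hits will put that purchase on hold, pending broader assignment and isotope or higher-resolution checks. These matches are only clues, and their absence cannot clear a precursor that barely fragments.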